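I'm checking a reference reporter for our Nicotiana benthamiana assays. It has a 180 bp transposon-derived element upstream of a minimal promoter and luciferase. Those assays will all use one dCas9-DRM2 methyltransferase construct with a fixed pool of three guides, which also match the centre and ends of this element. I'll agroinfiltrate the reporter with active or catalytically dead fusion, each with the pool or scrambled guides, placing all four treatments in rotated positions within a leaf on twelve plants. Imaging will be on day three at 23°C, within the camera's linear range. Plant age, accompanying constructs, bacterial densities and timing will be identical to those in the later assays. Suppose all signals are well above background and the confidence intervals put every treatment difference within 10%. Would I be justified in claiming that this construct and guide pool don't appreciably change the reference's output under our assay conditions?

Guides that match the reference give the fusion two ways to affect it. DRM2 could methylate the element, and bound dCas9 could obstruct transcription without methylating anything. Your treatments cover both, since active against dead fusion tests catalysis, while the pool against scrambled guides tests targeting. Comparing the active, targeted fusion with the dead, scrambled control captures their combined effect.

A real difference could be hidden by a signal near background or a saturated camera, but your readings would exclude both. Variation among leaves and infiltration positions is handled by comparing within leaves and rotating the treatments. Most importantly, intervals confined within 10% would put an upper limit on the effect, which says much more than a failure to reach significance.

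Three days may be too short for methylation to silence the reporter, and many unintegrated T-DNA copies may escape it. The plant might also methylate a transposon-derived element by itself, or the element might contribute little to expression. Do these possibilities undermine your claim? They would if you were calling the element resistant to methylation, or extending the result to stable lines. Here they are simply possible reasons why the output holds steady, and they would apply equally in later assays with the same construct, guides, plants and timing. Even a weakly active fusion would be the same fusion you go on to use. Methylation sequencing or a longer time course might explain the result, but would not change whether you can use it.

All four treatments contain a fusion, so the comparison is with your dead and scrambled controls. Any burden they all share would cancel when you compare those treatments in the later assays.

So yes, with those results I would be confident in the claim. State that the construct and pool changed reference output by no more than 10% relative to these controls, on day three under your assay conditions, and go ahead with the reporter.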